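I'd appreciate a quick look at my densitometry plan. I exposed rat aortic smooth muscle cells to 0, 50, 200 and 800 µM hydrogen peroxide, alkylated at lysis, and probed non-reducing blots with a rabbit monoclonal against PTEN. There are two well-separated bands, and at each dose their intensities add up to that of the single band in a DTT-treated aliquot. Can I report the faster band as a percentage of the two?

The standard ratio, oxidized/(oxidized + reduced), reads too low when the antibody misses oxidized PTEN, as can happen after S-nitrosocysteine. The warning sign is a combined signal that shrinks with dose and recovers on reduction. You used peroxide, and your two bands already account for the whole DTT signal at every concentration, so that problem is absent.

Go ahead as planned. Subtract background, confirm that neither band is saturated, and calculate 100 × faster/(faster + slower) within each lane. Plot those percentages against peroxide concentration, showing your independent replicates.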